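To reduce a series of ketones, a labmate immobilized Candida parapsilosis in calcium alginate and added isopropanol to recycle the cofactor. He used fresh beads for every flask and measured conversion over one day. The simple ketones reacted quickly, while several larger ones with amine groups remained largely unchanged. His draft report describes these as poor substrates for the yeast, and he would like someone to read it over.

That verdict is premature, because he has tested only one gelling ion. Easy ketones conceal its influence, whereas difficult ones can react much further in zinc alginate. He should repeat the slow reactions with beads hardened for 12 hours in 2% w/v zinc chloride and then washed, keeping calcium controls at equal biomass and ketone concentration. That treatment sounds harsh, yet it leaves an active catalyst, even toward amine-bearing ketones. Calcium's advantage lies in prolonged reuse, and he discards his beads anyway. The evidence for zinc is narrow, so each ketone needs its own check.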